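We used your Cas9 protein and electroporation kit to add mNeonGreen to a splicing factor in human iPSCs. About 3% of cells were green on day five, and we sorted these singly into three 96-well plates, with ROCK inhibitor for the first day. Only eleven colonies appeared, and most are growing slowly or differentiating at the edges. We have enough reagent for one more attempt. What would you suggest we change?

Single-cell sorting stress is the likeliest problem, so keep the editing conditions, since 3% is workable, and change the recovery.

- Wait 7 to 10 days, sort green cells in bulk with a 100 µm nozzle, then expand and freeze a backup.
- Seed 500 to 1,000 cells per 10 cm dish on laminin-521, with CloneR2 or CEPT for about three days. Pick colonies at 10 to 14 days.
- Clone unedited cells alongside. If only tagged cells struggle, the fusion or a damaged second allele is probably responsible. Choose heterozygotes with a sequence-verified intact allele, or tag the other terminus.

Before using your last reagent, rehearse cloning with parental cells and genotype your eleven colonies. One may be rescued by picking its undifferentiated centre, then checking karyotype and pluripotency.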